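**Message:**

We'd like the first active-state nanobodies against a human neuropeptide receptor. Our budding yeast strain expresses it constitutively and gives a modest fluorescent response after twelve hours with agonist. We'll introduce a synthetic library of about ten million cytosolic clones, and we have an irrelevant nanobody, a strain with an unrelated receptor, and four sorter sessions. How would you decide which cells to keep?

**Reply:**

The awkward part is that each candidate can influence both the delivery of its target and what the target does afterward. When one intervention pushes abundance up and performance down, the measured result is roughly their product, and you can't tell beforehand which side of normal it will fall on.

Your modest response might mean that little receptor reaches the surface. A good stabilizer could improve that so much that its cell outshines the rest despite competition with G protein. It could equally shut signaling down. Betting on either tail risks losing your best clones.

Both outcomes occur in yeast. Active-state nanobodies can amplify an angiotensin receptor's stimulated output twofold to more than tenfold, sparing basal output, apparently by chaperoning it. One against the adenosine A2A receptor abolishes the response. Aiming at the G protein pocket therefore doesn't tell you where to gate.

With no benchmark binder, collect bright and dim tails separately in the presence of agonist. Counter-sort the bright pool without agonist, retaining cells at control baseline to remove constitutive activators. This scheme is inferred from single clones, so verify both pools by retransformation. For enhancers, look for a reproducible doubling or more of the maximum with unchanged baseline. Confirm all hits using your unrelated receptor and an agonist-affinity shift.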